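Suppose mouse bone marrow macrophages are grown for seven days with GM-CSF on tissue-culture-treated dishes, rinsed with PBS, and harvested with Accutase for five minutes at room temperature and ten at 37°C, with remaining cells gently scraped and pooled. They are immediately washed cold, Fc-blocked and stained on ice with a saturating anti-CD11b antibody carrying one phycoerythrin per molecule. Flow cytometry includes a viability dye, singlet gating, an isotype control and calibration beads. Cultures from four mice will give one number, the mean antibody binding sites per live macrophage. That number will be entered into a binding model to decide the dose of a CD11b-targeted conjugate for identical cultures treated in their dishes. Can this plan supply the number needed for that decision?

The model needs the sites a conjugate can reach on macrophages attached to a dish. I would be measuring sites on macrophages that have just been detached. If those are equal, I expect a clean, calibrated signal that agrees across four mice. I need to work out whether I'd get equally tidy data if they weren't.

The counting looks sound. Saturation, one phycoerythrin per antibody and calibration beads give antibodies bound per cell. Fc block and the isotype address nonspecific binding, and the gates remove dead cells and doublets. Bivalent binding means antibodies and CD11b molecules could differ by up to twofold, but I can keep the units as antibody binding sites. Staining on ice limits internalisation.

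The cold only preserves whatever the harvest left, though. Before that, the cells spend fifteen minutes in proteases, ten of them at 37°C. Accutase is gentle on viability, but that doesn't establish that this epitope survives, and immediate staining leaves no time for replacement. I can't assume the error would be downward, either. CD11b is an adhesion integrin with an intracellular pool, so warm detachment could bring more to the surface. Lifting also exposes the underside of the cell, which a conjugate may reach poorly in the dish. Pooling the scraped cells avoids losing the most adherent ones, but undoes none of this.

Would anything in the plan warn me? The beads calibrate fluorescence, the isotype reports background, and all four cultures get the same harvest. A cell with half or twice its original accessible sites would still be live, single and brightly positive. I don't know that the shift is large, but nothing here bounds it, and it would pass straight into the model as an error in target abundance.

Allowing recovery in suspension would just give me another state unlike the dish. Labelling before detachment would fix the count while the cells are still in the relevant state, provided I then avoid proteases that could strip the label.

I wouldn't set the dose from the plan as written. I would Fc-block and stain the attached cells to saturation on ice, wash away free antibody, lift them cold with EDTA and gentle scraping, and run the same calibrated cytometry, checking that live recovery is high enough to represent the dish. That is the number I would enter into the model.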